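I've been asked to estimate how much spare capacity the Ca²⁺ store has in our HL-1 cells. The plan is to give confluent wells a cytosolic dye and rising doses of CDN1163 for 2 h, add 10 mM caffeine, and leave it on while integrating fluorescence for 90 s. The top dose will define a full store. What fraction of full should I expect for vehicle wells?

I'm letting one drug define the top of my scale, and reading it through a signal that depends on both arrival and removal. An integral grows when more comes in, but also when the same amount stays longer. If a reference affects both, everything measured against it inherits the mixture.

Here, arrival is release from the store. With caffeine holding RyR2 open, SERCA can't retain what it pumps back, so removal falls mainly to the Na⁺/Ca²⁺ exchanger. Any slowing there would enlarge my "full" area. Vehicle stores would look nearly empty, and I'd report capacity that doesn't exist.

CDN1163 does slow clearance under these conditions. It raises the peak, but also stretches half-decay with dose, from about 3 s towards 50 s, possibly through the exchanger. Other SERCA activators leave it at 3–5 s, so activation needn't do this. I expect a misleadingly small fraction.

I'll drop the idea that CDN1163 marks 100%, and report peak minus baseline as a percentage of same-plate vehicle. I'll record 10 s of baseline, then sample at least every 2 s for up to three minutes, timing each well's fall from peak to half height. Doses that more than double the vehicle time get a provisional flag, since even their peaks may be inflated. Only unflagged doses will count as evidence of room for extra loading.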